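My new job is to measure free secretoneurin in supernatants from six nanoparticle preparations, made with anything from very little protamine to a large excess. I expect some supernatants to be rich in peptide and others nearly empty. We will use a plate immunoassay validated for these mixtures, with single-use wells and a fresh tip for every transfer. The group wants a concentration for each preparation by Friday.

An acidic peptide, a wide concentration range and some samples short of protamine make me think of carry-over. In C18 HPLC with acetonitrile and trifluoroacetic acid, one acidic 33-residue peptide reportedly reappears in the run after a concentrated injection, even when the gradient climbs to 98%. On that instrument I would follow strong samples with blanks. If they showed peptide, I would try adding 75 µg/mL protamine to every standard and separated supernatant.

But that problem needs a shared path, such as an injector and column, where one sample can leave something for the next. My samples each get their own tips and wells. There is no next injection for the peptide to enter. A protamine spike would have no carry-over to reduce, and it would alter mixtures for which the assay is already validated.

That leaves a routine plate:

1. I'll bring the reagents to the specified temperature and prepare the standard series in the assay diluent.
2. I'll make several dilutions of each supernatant, so that both rich and poor samples have one within the working range.
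3. I'll load standards, the normal blank wells, quality controls and samples in duplicate.
4. I'll incubate, wash, develop and read the plate according to the validated procedure.
5. I'll fit the prescribed calibration curve and check that controls and duplicates meet their acceptance limits.
6. I'll multiply each in-range result by its dilution factor and repeat any sample that has no usable dilution.

The blank wells are there to measure background, so they can stay in their usual positions. My effort is best spent choosing dilutions, because missing the working range would cost me another plate.

I'll run all six preparations unspiked on Wednesday with the standard layout, and keep Thursday free for repeats.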